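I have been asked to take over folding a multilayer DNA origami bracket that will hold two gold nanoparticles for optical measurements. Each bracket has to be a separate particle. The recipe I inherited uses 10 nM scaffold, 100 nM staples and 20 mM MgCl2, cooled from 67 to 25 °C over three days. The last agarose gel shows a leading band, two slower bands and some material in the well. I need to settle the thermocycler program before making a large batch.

My instinct is to keep the three days for safety, but when does this bracket actually fold? Even multilayer objects can finish in 1–4 hours across a few degrees, sometimes above 60 °C. Staying warm afterward seems mainly to let finished particles stick together, which could explain those slower bands.

Folding adds mass to the scaffold, so I can watch it by light scattering. I will put the usual mixture in our temperature-controlled fluorometer with excitation and detection both at 350 nm, denature at 67 °C, and descend 1 °C every 30 minutes. Cooling faster would make the window look too low. The steps with large rises are the ones to keep. Those that plateau promptly get 10–30 minutes, and those still climbing get about an hour.

The batch program is then 15 minutes at 67 °C, those steps, and a quick drop to 4 °C.

Aggregates scatter too, and this approach rests on few designs, so I will run a gel beside the old preparation and image the extracted leading band.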